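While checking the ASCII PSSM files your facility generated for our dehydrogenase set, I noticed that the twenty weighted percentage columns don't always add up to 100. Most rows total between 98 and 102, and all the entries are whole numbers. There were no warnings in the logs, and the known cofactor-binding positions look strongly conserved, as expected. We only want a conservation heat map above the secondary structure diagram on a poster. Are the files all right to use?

Yes, the files are fine to use. PSI-BLAST rounds each weighted percentage to a whole number, so totals of 98 to 102 are expected.

For the heat map, I'd plot information content, the first of the two decimal columns at the end of each row. It gives one conservation value per residue, which makes a tidy strip above the secondary structure diagram. If you want to show which amino acids are preferred, plot the twenty percentages as they are. Use the same colour scale for every protein.

When lining up the panels, remember that PSSM rows are numbered from the start of the query, while the structure may use different numbering or omit disordered loops. Your cofactor-binding positions make handy landmarks.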